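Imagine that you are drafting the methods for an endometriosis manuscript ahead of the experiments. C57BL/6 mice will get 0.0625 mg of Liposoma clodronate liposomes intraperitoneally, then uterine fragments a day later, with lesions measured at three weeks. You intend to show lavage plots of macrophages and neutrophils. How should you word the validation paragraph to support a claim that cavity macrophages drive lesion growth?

Notice that every validation sample comes from the cavity. That dose also wipes out most Kupffer cells in a day, and the liver refills with TIM4-negative cells, presumably monocyte-derived. Your plots would show neither event.

So plan the work, and the paragraph, around three sites. Specify total and TIM4-positive macrophage counts in lavage, liver and omentum at 24 hours, with four mice each for liposomes and PBS. Add TIM4 staining at lesion harvest, counting negative Kupffer cells too. Until a separate experiment links lesion growth to cavity cells, write "macrophage depletion in multiple tissues."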